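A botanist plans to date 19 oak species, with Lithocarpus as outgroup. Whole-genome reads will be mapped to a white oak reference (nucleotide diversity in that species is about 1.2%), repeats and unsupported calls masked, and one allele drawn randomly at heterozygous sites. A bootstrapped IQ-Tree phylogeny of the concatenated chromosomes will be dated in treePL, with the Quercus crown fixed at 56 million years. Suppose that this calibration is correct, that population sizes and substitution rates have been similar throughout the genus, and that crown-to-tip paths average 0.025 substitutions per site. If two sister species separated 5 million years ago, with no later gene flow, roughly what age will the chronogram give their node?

The node will be dated to roughly 17 million years, about three times the true age.

A concatenated tree measures when sequences diverged, and two alleles were already different in the ancestral population before the species separated. Whether that matters depends on how ancestral diversity compares with the change since the split. With similar population sizes, ancestral diversity was about 1.2%, which adds about 0.006 substitutions per site to each node's height.

The crown height of 0.025 includes this contribution too, leaving 0.019 accumulated over 56 million years, or about 0.00034 per million years. Five million years therefore contributes only 0.0017, and the sisters' node has a height of about 0.0077. Scaling to the calibration gives 56 × 0.0077/0.025, or about 17 million years.

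The calibration cannot cancel an addition that is proportionally much larger at young nodes. Drawing one allele at random retains this variation, and bootstrapping will not reveal the bias. To date the species splits, the botanist should use a multispecies coalescent model that estimates ancestral population sizes.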